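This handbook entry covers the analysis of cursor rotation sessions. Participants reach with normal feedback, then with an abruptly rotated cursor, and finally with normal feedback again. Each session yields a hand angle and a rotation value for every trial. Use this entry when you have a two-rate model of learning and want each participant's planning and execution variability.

1. Fit fast planning variance as s² + κ²x_f², where x_f is the fast state, by Kalman maximum likelihood. Holding it constant can inflate execution noise and understate planning noise.
2. Also fit κ = 0, with constant and with error-dependent execution variance, because evidence for scaling is modest.
3. Subtract noise-free trajectories and average 21-trial moving lag-one autocovariances across participants. This separates the models more clearly than AIC.
4. Choose the model whose identically processed simulations match. Planning noise persists, raising early autocovariance, whereas execution noise triggers opposite corrections, lowering it.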